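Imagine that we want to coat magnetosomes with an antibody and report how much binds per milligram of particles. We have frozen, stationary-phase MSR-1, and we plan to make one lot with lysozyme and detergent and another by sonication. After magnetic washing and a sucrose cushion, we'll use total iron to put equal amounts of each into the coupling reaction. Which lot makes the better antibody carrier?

Look at the denominator first. We are assuming that equal iron means equal amounts of free particles. But a crystal inside a bacterium counts as iron while offering the antibody no surface. And when enzymes lyse about 90% of these cells, whole ones come right through ten magnetic washes and 60% sucrose. Such lots contain more iron too, perhaps because of what those cells carry.

So the best move comes at the beginning: open the cells by force. Take a 10% (w/v) suspension in 50 mM HEPES, 5 mM EDTA, pH 7.4, at 4°C. Give it 20 minutes with a 20 kHz probe at 70% amplitude, one second on, one second off.

What if you must include the enzymatic lot? Disperse both lots and count bacteria using phase contrast and a DNA dye, proving your counting on a known addition. Multiply by iron per starting cell. Could that amount cover much of the iron difference between lots? Could clumps be sheltering cells? If both answers are no, load by iron as measured. If either is yes, extract again mechanically before you spend any antibody.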